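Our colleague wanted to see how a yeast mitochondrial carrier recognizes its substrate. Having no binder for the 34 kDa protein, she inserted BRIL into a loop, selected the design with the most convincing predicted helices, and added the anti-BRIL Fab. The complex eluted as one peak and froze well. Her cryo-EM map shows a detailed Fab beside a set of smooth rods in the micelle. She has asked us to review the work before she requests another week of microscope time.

Most people would collect more images, try a tighter mask and then redesign the BRIL junctions. A local refinement is cheap to try, but a detailed Fab beside smooth rods suggests that the two move relative to each other. Predicted continuous helices can still bend, and this carrier offers little signal for alignment on its own. We recommend changing the attachment by borrowing an epitope.

1. Take as donor a protein of the same fold with a nanobody bound chiefly to one short loop. Uncoupling protein 1 has one on the loop joining helices 4 and 5. Its different function does not matter.

2. Confirm that the yeast loop is about as long, is poorly conserved among orthologs and can be mutated safely. If it is needed for function, stay with BRIL, as one would if no single-loop donor existed.

3. Overlay the donor complex on a model of the carrier. Exchange the full epitope segment, about 20 residues, joining where the backbones match. Maintain helical register and use no linkers.

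4. Recreate the donor's surroundings by mutating adjacent positions that hold the loop or meet the nanobody. Look especially just beyond each join.

5. Fit the nanobody for NabFab, the universal anti-nanobody Fab, by copying the Fab-contacting framework positions of TC-Nb4. Retain every antigen contact.

6. Purify the chimera, trying undecyl maltoside, and add the adapted nanobody, NabFab and the anti-Fab nanobody that steadies the elbow. Verify coelution of all four before making grids.

The new particle will be about as heavy as the old one, so any gain should come from stiffness. Support for this route rests on a single carrier, and she should test expression and transport against wild type, then inspect the membrane helices in a small dataset. Her coarse BRIL map remains useful for checking that the overall conformation is preserved. The transplanted loop should be excluded from conclusions about the native protein.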